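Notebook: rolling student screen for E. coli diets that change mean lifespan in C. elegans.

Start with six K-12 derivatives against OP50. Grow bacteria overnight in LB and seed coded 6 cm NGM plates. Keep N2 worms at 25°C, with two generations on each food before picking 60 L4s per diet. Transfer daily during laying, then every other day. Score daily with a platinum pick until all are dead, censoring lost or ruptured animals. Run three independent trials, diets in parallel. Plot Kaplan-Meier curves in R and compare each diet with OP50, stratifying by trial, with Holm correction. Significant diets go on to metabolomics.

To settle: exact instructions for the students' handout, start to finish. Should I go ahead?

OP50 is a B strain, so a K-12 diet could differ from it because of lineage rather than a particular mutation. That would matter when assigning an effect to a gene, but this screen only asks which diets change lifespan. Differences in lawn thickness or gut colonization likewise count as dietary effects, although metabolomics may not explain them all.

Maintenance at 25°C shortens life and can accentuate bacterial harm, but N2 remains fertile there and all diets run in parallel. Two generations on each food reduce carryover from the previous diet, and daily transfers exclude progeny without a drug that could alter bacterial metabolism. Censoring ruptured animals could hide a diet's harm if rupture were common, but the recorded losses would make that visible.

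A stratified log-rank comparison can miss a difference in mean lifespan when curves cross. Is that shape plausible here? If live bacteria at 25°C kill some young adults, a gentler food could prevent those deaths without extending the longest lives. The mean would rise while the curves converged. Log-rank weights all death times equally, so late deaths could dilute or cancel the early difference, and a useful diet would never reach metabolomics.

Go ahead, but prespecify an early-weighted generalized Wilcoxon test. The handout should have students seed coded plates from overnight cultures, rear two generations per food at 25°C, pick 60 L4s per diet, and transfer, score and censor as drafted. After three trials, they compare each diet with OP50 using survdiff with strata(trial) and rho = 1, Holm-correct the six p-values and send significant diets onward. They report Kaplan-Meier curves, mean differences and log-rank results alongside, so later effects stay visible.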